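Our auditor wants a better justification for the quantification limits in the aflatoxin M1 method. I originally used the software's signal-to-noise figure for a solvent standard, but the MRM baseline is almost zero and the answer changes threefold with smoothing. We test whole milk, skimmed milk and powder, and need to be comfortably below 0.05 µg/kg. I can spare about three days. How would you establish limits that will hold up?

I'd define the LOQ as the lowest spiked level that meets preset recovery, precision and identification criteria through the whole method, in each matrix. Signal-to-noise means little on a nearly empty MRM baseline, and a solvent standard ignores extraction losses and suppression.

Write the criteria down first and send them to the auditor. Reasonable ones are mean recovery of 70 to 120%, within-laboratory RSD of 20% or less, ion ratio within 30% of the standards' value, retention within 0.1 minutes, and blanks below 30% of the LOQ response. If you work to EU rules, check these against Regulation 2023/2782.

Spike each matrix at 0.005, 0.010 and 0.025 µg/kg, in duplicate on each of three days, with a blank per matrix and fresh calibration extending below the lowest spike. That makes 21 extractions a day and six results per level and matrix. Vary the milk lots and, if possible, the analyst, and lock the smoothing and integration settings. If that is too much, drop the top level, provided your existing validation covers it. An LOQ of 0.010 gives you a fivefold margin.

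Screen your blanks beforehand, since traces of M1 are common. Spike powder before reconstitution, and state the reconstitution factor and reporting basis, because the figure per kilogram of powder is roughly ten times higher.

If you also need an LOD, add enough replicates to reach ten at the lowest spike and take three times the standard deviation of the results, checking that both transitions are visible near that level. The EU reference laboratories' guidance on estimating LOD and LOQ for contaminants in feed and food is a useful citation. It also describes a low-range matrix calibration approach, should the auditor prefer a calculated limit.

Claim the lowest level that passes, with all higher levels passing too. Then include a spike at that LOQ in routine batches, so you have continuing evidence at the next audit.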